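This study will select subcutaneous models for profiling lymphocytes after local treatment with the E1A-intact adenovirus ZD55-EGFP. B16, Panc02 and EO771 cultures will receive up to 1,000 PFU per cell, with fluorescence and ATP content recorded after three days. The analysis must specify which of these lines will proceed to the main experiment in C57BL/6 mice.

Tumor response in a small immunocompetent pilot will determine eligibility, a rule not yet evaluated against alternatives. Panc02 and EO771 tumors near 80 mm³ will receive vehicle or 7.5 × 10^8 PFU in 50 μL intratumorally on five consecutive days.

Culture readings will exclude nothing, because ZD55 leaves B16 essentially nonfluorescent and alive at our highest dose while inducing E1A and raising surface MHC I and CD80, and injected B16 tumors respond strongly. Any new E1A on a blot will count only as evidence of entry and early expression. B16 will proceed directly, joined by pilot responders.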